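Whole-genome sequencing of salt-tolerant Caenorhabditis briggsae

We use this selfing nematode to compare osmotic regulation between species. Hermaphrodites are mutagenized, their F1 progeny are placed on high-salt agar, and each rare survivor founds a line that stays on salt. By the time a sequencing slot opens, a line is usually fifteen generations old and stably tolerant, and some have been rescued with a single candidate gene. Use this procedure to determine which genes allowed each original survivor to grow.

Most people would sequence the stable line and filter for homozygous changes. That can find one gene where the survivor needed two. An F1 may tolerate salt because it is heterozygous for two recessive losses in the same pathway. If one protects when homozygous, continued selection fixes it, while a partner in an essential gene can drop out. The line still breeds true and is rescued by one gene.

The first two steps matter most, because later tests depend on having the partner on the list.

1. Freeze each survivor's first descendants and save DNA immediately. Sequence this unbackcrossed material with the parent. For existing lines, use the oldest vial. An unmaintained lethal partner remains in only 2/(2^n + 1) of fertile animals after n selfings, although linkage and selection can slow its decline.
2. Keep both heterozygous and homozygous missense, nonsense, splice and frameshift calls. Accept essential genes, low allele fractions and variants absent from later stocks, since a fading partner could fit all three descriptions. Do not presume gain of function.
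3. Map the tolerance, then knock down every remaining candidate in wild type on salt, even after one scores. Inject the double-stranded RNA, because ordinary C. briggsae responds poorly to feeding RNAi. Partial knockdown can expose essential genes, but no effect does not clear a candidate.
4. Edit the best allele into the parent and test one and two copies. Rescue together with an RNAi phenocopy predicts that heterozygotes will fail, leaving the survivor unexplained. If they instead grow as it did, accept dominance and end the search.
5. Build double heterozygotes and compare them with each single at the original salt concentration. Growth of only the double supports an interaction. Score many animals and include scrawny survivors. This test is needed because the evidence for partner loss is limited and its frequency is unknown.
6. Keep lethal or sterile alleles over a balancer, or genotype carriers every generation if none is available. Confirm the allele after each thaw, because tolerance alone will not show that it remains.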